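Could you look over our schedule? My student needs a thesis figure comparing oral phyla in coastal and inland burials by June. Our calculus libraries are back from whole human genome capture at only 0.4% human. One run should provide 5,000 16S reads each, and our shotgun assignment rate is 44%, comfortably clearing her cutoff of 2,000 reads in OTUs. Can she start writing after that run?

Reserve two runs. Capture can halve the fraction of 16S hits accepted into OTUs, however reassuring the low human content, stable 16S percentage, or longer human fragments may look. Plan on 5,000 × 0.44 × 0.5 = 1,100 assigned reads per run, well under her cutoff. The 0.5 is only a lightly tested starting value, so include a few precapture aliquots in the first run, compare assignment rates, and check duplication before confirming the second. Her figure should still work, because the assigned reads tend to preserve phylum proportions.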